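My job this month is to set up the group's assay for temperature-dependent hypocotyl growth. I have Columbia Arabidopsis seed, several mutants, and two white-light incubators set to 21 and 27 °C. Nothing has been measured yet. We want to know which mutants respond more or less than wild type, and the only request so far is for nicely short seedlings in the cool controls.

Turning up the lamps would shorten the controls, but it could also erase most of the effect I want. I need to settle brightness, timing and photoperiod as one decision.

With long days or constant light, four days of warmth from germination calls for about 10 μmol m⁻² s⁻¹. At 40 I'd lose about half the response, and at 100 most of it. To use 100, I'll give everything four cool days before warming half for four more. Eight-hour days can also work in bright light without pre-growth.

These numbers are thinly supported, so I'll try wild type and *cry1* at all three intensities, in short and long days. If only *cry1* responds well in long days, I'll dim or pre-grow. I should then expect its percentage to drop below wild type's, which reminds me not to carry mutant predictions between regimes.

For the real runs, I need three biological replicates with at least 30 seedlings per group. I'll report mean lengths, 100 × (warm − cool)/cool, and each mutant's increase divided by wild type's.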